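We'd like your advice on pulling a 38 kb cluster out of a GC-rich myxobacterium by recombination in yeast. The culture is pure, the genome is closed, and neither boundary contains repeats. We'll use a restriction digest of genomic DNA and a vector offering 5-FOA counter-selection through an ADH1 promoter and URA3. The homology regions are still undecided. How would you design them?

Recombination at the wrong locus is what people usually fear, but your boundaries are free of repeats.

My concern is that your background control comes with a size limit, which is easily mistaken for a limit on the whole design. Accepting such a limit needlessly can weaken the very reaction that you want to select for.

The promoter and URA3 can be separated by only about 130 bp, so people use 50 bp hooks. These sometimes fail on Streptomyces clusters, probably because they recombine inefficiently. I suspect that your DNA could behave similarly, leaving you without a clone, but I don't know that.

I would keep 5-FOA and use 1 kb arms that bracket the entire cassette. Take both from within the restriction fragment, preserving order and orientation. Join promoter to URA3 with a short linker containing a unique site, and linearize there. Vector that closes on itself makes its host sensitive, while recombination at both arms swaps the cassette out. Screen for both ends and the middle of the cluster. To learn whether the layout helps in your organism, transform a short-hook vector alongside, and compare the numbers of correct clones.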